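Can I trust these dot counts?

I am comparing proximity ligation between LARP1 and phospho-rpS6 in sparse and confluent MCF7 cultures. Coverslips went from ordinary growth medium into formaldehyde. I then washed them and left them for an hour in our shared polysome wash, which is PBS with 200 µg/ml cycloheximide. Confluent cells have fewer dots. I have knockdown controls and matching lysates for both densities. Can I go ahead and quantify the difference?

Best answer: Your cells met cycloheximide only after they were fixed, so you can quantify as usual.

That dose and time would deserve attention in living cells. There, a strong, prolonged elongation block can reduce a regulatory protein's signal with ribosomes while raising eIF2α phosphorylation, a marker of initiation arrest. Fixed cells neither translate nor mount that response, and their proteins are already crosslinked. The wash gives you no reason to repeat the experiment or titrate the drug.

Count dots per cell with the same detection settings for both densities. Subtract the mean of the matching knockdown control from each, then divide the corrected confluent value by the corrected sparse value. Do this for each independent culture, and use those cultures as your replicates.

Next, blot your lysates for LARP1, phospho-rpS6 and total rpS6. This matters because crowding can lower rpS6 phosphorylation, and fewer epitopes give fewer dots. If the levels are steady, report reduced proximity at confluence. If they fall, say that abundance may explain some or all of the difference.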